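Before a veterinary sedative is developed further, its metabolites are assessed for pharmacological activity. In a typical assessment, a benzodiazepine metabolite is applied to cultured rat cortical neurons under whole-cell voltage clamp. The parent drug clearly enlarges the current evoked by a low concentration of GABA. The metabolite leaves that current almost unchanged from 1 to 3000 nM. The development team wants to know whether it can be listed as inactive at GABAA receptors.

Repeat the metabolite's entire curve in 3 µM flumazenil, looking for currents below those evoked by GABA plus flumazenil. The original curve shows only a net effect. Potentiation at the benzodiazepine site could be offsetting inhibition elsewhere, and blocking the site would expose that inhibition.

Use GABA near EC10, pre-apply metabolite and antagonist, and verify that flumazenil abolishes diazepam potentiation. Change cells if washout is poor. At each concentration, calculate two ratios, correcting both for rundown with time-matched controls:

A = I(GABA + metabolite) / I(GABA)

B = I(GABA + flumazenil + metabolite) / I(GABA + flumazenil)

With at least four independent experiments, accept inhibition if B falls with concentration and its plateau's confidence interval excludes 1. A flat A with a falling B is consistent with opposing actions, so "inactive" would be wrong. If both are flat, report no detectable modulation and test for silent binding by diazepam competition.

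Be especially alert if the metabolite retains a 4′ halogen. Evidence for masking is thin and confined to α1β2γ2, whereas neurons contain mixed subtypes. Check any inhibition on recombinant receptors lacking the benzodiazepine site, where it should appear without flumazenil.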